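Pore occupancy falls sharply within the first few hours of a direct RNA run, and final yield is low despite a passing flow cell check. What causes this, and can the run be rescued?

The likeliest causes are too little adapted library or blocked pores, since the flow cell check only shows that pores were healthy before loading. MinKNOW's pore activity plot is the quickest way to distinguish the possibilities.

1. If many pores are available but few are sequencing, you are short of library, usually through poor ligation or bead losses. This is rescuable by loading more. For RNA004, start with 300 ng of poly(A) RNA or 1 µg of total RNA, and check recovery by Qubit.
2. If unavailable pores accumulate, suspect structured RNA or contaminants. Trigger a pore scan, then flush and load fresh library if needed. Expect limited recovery, because the wash kit's DNase doesn't digest RNA. Next time, repurify the RNA and include the reverse transcription step, which reduces structure.
3. If channels are lost or saturated, membranes have probably been damaged, by a bubble if the loss is patchy or by detergent or solvent if it is widespread. This is permanent, so use a new flow cell.

Reloading is generally worthwhile if a few hundred MinION pores remain. Otherwise, keep the reads for pooling with a repeat run. Before risking precious RNA again, check its integrity and look for an A260/230 near 2.0. If a clean control RNA also fails, send Nanopore the run reports and request a replacement.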